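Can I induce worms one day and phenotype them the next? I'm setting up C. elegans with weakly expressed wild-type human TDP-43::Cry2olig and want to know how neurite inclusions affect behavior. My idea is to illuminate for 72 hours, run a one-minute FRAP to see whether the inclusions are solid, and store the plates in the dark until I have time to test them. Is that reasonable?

By the next day you may have no inclusions left to study. They show no FRAP recovery through six hours in the dark, but still fade away by approximately twelve. Your FRAP answers whether protein exchanges within a minute, which is a different question from how long an inclusion lasts.

Put the lamp on a timer so that induction ends when you are ready, test immediately, and be done within six hours. Include the same strain without light, as the fusion itself impairs movement, and illuminated Cry2olig-only worms, which crawl slightly worse than normal.

Results are mixed across labs, so check your own worms. Count inclusions on equal lengths of intact neurite at 0, 6, 12 and 24 hours, plus whenever testing would finish. Use the same acquisition settings, same-age unilluminated siblings, and new animals each time, since imaging with blue light can reactivate Cry2olig.

Store plates overnight only if those counts stay well above the sibling level through the end of testing. Otherwise, phenotype on the day the lamp goes off.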